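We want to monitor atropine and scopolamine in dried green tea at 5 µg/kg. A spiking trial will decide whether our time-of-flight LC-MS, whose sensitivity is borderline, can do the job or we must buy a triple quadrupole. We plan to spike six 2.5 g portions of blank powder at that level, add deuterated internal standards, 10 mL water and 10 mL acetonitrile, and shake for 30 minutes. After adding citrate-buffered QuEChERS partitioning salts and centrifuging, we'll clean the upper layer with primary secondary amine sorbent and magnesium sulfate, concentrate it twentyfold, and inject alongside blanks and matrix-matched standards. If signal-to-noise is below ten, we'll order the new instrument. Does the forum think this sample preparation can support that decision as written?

The purchase is justified only if a weak signal reflects the instrument's limits. Each portion contains 12.5 ng of each alkaloid, giving 25 ng/mL after concentration at full recovery. An inadequate instrument would miss the threshold at that level, but so could an adequate one if the preparation lost analyte or suppressed ionisation.

Extraction itself is reasonable, since the powder is hydrated and mild acidity protects these esters from hydrolysis. The partition is less secure. Citrate holds the pH near 5 to 5.5, whereas the pKa values of scopolamine and atropine are roughly 7.7 and 9.8. Both will be more than 99% protonated. Wet acetonitrile can carry some charged analyte, but a substantial share may remain in the discarded water, and the basic sorbent comes too late to retrieve it.

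Concentration adds another risk. The final extract represents 5 g of tea per millilitre, and the sorbent removes little caffeine, so suppression could cancel much of the intended gain.

Would the controls prevent a mistaken purchase? Deuterated standards correct the calculated concentration, so recovery could look excellent while most of the signal is lost. Matrix-matched standards spiked after preparation could expose losses through absolute areas, but they share the suppression. The proposed rule, based on signal-to-noise alone, would blame the instrument in either case.

I would therefore not base the purchase on the preparation as written. Replace the citrate step with an alkaline partition at about pH 10, using unbuffered salts and ammonia, and separate promptly to limit hydrolysis. Then compare absolute areas among pre-extraction spikes, final-extract spikes and solvent standards to distinguish loss from suppression. Order the triple quadrupole only if signal-to-noise stays below ten and neither effect explains the shortfall.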